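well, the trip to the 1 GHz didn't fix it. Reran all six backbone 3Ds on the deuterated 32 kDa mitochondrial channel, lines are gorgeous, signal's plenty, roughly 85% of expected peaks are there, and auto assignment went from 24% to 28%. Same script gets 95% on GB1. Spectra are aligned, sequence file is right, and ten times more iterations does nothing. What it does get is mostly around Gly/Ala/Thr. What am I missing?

Most likely you're limited by shift degeneracy and need an extra pair of linking spectra. The six 3Ds group carbons only through their shared amide peak. With nearly 300 residues, amides overlap and many carbon shifts match within tolerance even with sharp lines, so only distinctive Gly/Ala/Thr stretches get placed. Count the candidate neighbors for 20 unassigned spin systems. Several each confirms it, while none points to missing peaks or bad picking.

Spend that signal on a nonuniformly sampled 4D hcoCACONH/hCOCANH pair, so each link rests on a CA and CO known to belong together. Alternatively, add both hNcacoNH and hNcocaNH to link amides through nitrogen. Meanwhile, tighten any GB1 tolerances to your measured scatter, and check the deuterium isotope corrections. Rerun with verified stretches fixed, then check and extend by hand, since spectra beyond one pair may add little.

If it still stalls, use residue-selective labeling for anchors. If candidates are absent instead, check whether incomplete back-exchange is breaking the chain.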